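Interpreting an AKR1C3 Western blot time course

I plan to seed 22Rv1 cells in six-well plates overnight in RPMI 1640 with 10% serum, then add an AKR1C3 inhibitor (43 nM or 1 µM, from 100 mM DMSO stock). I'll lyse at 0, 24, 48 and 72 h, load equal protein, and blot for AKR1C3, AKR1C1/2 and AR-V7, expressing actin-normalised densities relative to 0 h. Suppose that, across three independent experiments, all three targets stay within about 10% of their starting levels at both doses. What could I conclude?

Because each value is compared with 0 h, the measurement combines any inhibitor effect with any change caused by three days of culture. Rising density, medium depletion and solvent could all shift expression, and without time-matched vehicle wells a decline would be hard to attribute. Here, however, there is no decline to explain. Drift could mislead only by cancelling a real drug effect, and it would have to do so to within about 10% at every time point and at two doses more than twentyfold apart. That is unlikely. The solvent itself is negligible, since 1 µM from a 100 mM stock gives just 0.001% DMSO.

A second possibility is that saturated bands flatten real differences, particularly for abundant AKR1C3 and actin. Hiding a substantial loss would require all the affected bands to lie well beyond the linear range. Nothing described suggests this, and a short lysate dilution series would confirm it. Ordinary blot precision does mean that changes of roughly 10 to 20% could go unnoticed.

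The reasonable conclusion is that the inhibitor, at 43 nM or 1 µM, does not appreciably change the abundance of AKR1C3, AKR1C1/2 or AR-V7 in 22Rv1 cells over 72 h under these conditions. This is what would be expected of a compound that occupies the active site without causing degradation. The result neither shows nor excludes inhibition of the enzyme in cells, which would require an activity measurement such as substrate conversion.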